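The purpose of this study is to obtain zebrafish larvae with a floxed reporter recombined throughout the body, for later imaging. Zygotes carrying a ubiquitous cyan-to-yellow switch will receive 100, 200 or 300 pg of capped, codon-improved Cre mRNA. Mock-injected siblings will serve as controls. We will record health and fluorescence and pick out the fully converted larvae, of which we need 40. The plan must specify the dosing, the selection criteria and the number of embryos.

Dose rationale. Picogram doses are inadequate when Cre is injected as protein. TAT-Cre gives no detectable recombination at 100 pg and calls for a starting dose of 1–2 ng. Our reagent is codon-improved mRNA, which can be expected to convert about half or more of the larvae fully at 100–300 pg. The planned range therefore stands.

1. Injection. We will calibrate drops to 2 nL and use mRNA at 50, 100 and 150 ng/µL. Each clutch will be divided among the three doses and mock injection, with all injections made at the one-cell stage.

2. Health. On day 1, we will count normal, malformed and dead embryos in every group. Losses will be interpreted against mock-injected siblings from the same clutch.

3. Classification. On day 4, healthy carriers will be imaged at fixed settings by a scorer unaware of dose. Larvae with yellow and no remaining cyan will count as fully converted, those with both colours as mosaic, and those with cyan alone as unconverted. Yellow alone cannot serve as the test, because mosaics express it too. Larvae with neither colour will be excluded as non-carriers.

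4. Confirmation. A few larvae classed as fully converted will be tested by PCR for the unrecombined allele. Mock-injected carriers will provide the positive control.

5. Summary. For each dose and clutch, we will report the healthy fraction, the fully converted fraction of healthy carriers, and the number of usable larvae per embryo injected.

6. Numbers. The embryos required equal the target divided by the product of the carrier, healthy and fully converted fractions. Planning values of one half, two thirds and one half give 240 embryos for 40 larvae.

To allow for PCR samples and handling losses, we will inject 300 embryos across the three mRNA doses and take the healthy, cyan-negative, yellow larvae forward for imaging.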